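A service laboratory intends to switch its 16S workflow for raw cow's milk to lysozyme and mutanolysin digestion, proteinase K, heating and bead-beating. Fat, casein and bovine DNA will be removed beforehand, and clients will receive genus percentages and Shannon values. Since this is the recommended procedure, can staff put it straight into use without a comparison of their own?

No, it needs a local check, because results are not consistent between laboratories. It is the right starting point: the full procedure gives larger Staphylococcus and Streptococcus percentages and higher Shannon values than beating alone. Keep both 30-minute digestions, the heating, the beads and the column.

If yield looks unchanged after the switch, that is normal with PowerFood and says nothing about composition. Sequence triplicate extracts made with and without enzymes, using identical incubations, heating, beating and PCR. Include typical client milk and an intact-cell reference containing staphylococci, streptococci, Gram-negatives and Corynebacterium.

If the profiles separate by more than the replicates do, the enzymes are having an effect. Count it as an improvement when the reference approaches its known composition. A rise in diversity is not enough.

If the reference looks skewed, do not assume that it needs more force. Hard beating can be less accurate, whereas gentle beating can leave Corynebacterium short. In every case, compare both after digestion.

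Put the closer setting into service, and retain the enzymes unless the comparison shows little benefit or poorer accuracy.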